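With one sequence per species, a decisive result from the Bayesian program bpp for introgression of a few percent can appear or vanish depending on which species are included and which other gene-flow events are modelled. An event strongly supported with three species can be strongly rejected with the whole clade. Analysing only the donor, the recipient and one relative hides this instability. Agreement among alternative triplets and summary tests is no safeguard, because all can support an event that the full analysis rejects.

The cause is unknown. One untested explanation is that single sequences constrain population sizes poorly and, if unphased, distort gene trees by mixing haplotypes. A rival is a misplaced event: gene flow into an ancestor may be credited to the recipient when its close relatives are omitted.

Vary both the species set and the model, and include an all-species run. This approach has not been compared with alternatives. It can expose conflicts, but cannot identify their cause or the correct verdict. Allow several days per run for roughly ten species and over a thousand loci.

Before claiming weak introgression from single sequences, run this check.

1. Split the loci randomly in half, keeping priors constant.
2. On one half, fit three, about five and all species. Fit the larger sets with and without other major events, always keeping the lineages involved.
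3. Compare Bayes factors: above 100 supports, 0.01 or below rejects, and anything between is inconclusive.
4. If verdicts conflict or stay inconclusive, report the event as unresolved.
5. Otherwise, confirm on the other half and report that verdict, remembering that all runs could share a bias.

For an unresolved event, first reuse your data to try ancestral branches and an unsampled donor, keeping the recipient's closest relatives. Then consider several phased individuals per species, especially the recipient. Neither is a proven remedy.

This sensitivity is established for one weak event in Drosophila protein-coding data, but do not presume other systems safe. Some weak events survive changes of outgroup yet fail when modelled as continuous migration. Strong events can keep their support while their estimated size changes roughly two- to threefold between models.

Small species sets remain appropriate for nominating candidates, or for strong gene flow between known lineages with several phased sequences each and no other events. For a weak signal from single sequences, claim introgression only when support survives changes of both species and model, including the all-species run.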